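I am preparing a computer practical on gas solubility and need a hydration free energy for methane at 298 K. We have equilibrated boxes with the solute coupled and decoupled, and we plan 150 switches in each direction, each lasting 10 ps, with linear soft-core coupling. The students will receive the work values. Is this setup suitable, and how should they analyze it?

Methane is only about the size of a water molecule, and that settles the choice of path. Thermal motion readily opens cavities on this scale, so your linear soft-core setup is appropriate.

Picosecond insertion becomes difficult with bulky solutes, where many waters must leave together and are squeezed out too late. For those, enveloping distribution sampling with negative s and a moving offset supplies feedback that empties the cavity earlier. Methane needs no such large rearrangement, so the additional setup would gain you little.

Draw well-separated starting frames from each equilibrated box and run the switches as planned, calling insertion the forward direction. Have the students overlay the insertion work histogram and the negated removal work histogram. If the overlap is poor, lengthen the switches. They should then solve for the decoupled-to-coupled free energy with the Bennett acceptance ratio and resample the work values for an error bar. They can also calculate half the sum of the two mean works to see how much is dissipated.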